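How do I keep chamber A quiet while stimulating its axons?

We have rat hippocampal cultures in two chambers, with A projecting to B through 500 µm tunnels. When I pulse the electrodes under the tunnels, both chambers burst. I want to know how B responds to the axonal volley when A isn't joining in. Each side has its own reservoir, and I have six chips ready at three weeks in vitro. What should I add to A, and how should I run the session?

Use the glutamate receptor antagonists CPP and CNQX. Your pulses send spikes backward into A, where excitatory synapses amplify them into bursts. You need to interrupt that amplification while the axons keep conducting.

Tetrodotoxin (TTX) is tempting, but it could cost you roughly nine tenths of B's evoked responses, even with a counterflow calculated to exclude it. It probably reaches the stimulation site because tunnels packed with axons don't behave like empty ones. B can go on firing spontaneously as usual, so you get no warning. A little antagonist in the tunnels, by contrast, leaves conduction intact.

1. Record spontaneous activity and a baseline stimulus train. Try 200 biphasic pulses at ±800 mV and 260 µs per phase, spaced 3 seconds apart.
2. Run a sham medium exchange to see what handling alone does.
3. Give A 50 µM CPP plus 50 µM CNQX, covering NMDA and AMPA/kainate receptors.
4. Hold B's fluid surface about 2 mm above A's. Pressure is density × gravity × height difference, so this supplies about 20 Pa. Go by height, since well shapes can make volumes misleading.
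5. Discard 20 minutes after each exchange, then repeat the train.
6. Count spikes per electrode 10–300 ms after each pulse on both sides. A should stop responding while B continues. If B fades, look for antagonist leakage.
7. Inspect A for leftover firing. Intrinsic and directly evoked antidromic spikes survive this treatment, as may activity driven by other transmitters.

B's response may peak somewhat earlier, and its large spontaneous bursts may become slightly weaker and more frequent, so analyze large and small bursts separately. Call a response monosynaptic only with early, time-locked spikes that vanish when B's receptors are blocked.

Support for this comes from one device design, and TTX seepage is inferred, so let step 6 decide whether it works on your chips.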